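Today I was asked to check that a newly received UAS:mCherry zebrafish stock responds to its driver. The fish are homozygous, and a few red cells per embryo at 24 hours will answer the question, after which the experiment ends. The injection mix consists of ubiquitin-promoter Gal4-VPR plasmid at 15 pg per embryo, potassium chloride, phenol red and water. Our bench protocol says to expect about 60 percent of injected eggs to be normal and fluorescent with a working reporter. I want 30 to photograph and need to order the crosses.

My first question is whether this driver will leave me enough embryos. Ubiquitous Gal4-VPR becomes lethal over the first five days when Tol2 transposase integrates the plasmid and keeps it expressed widely. Reading through the mix, I find no transposase. Plasmid alone appears harmless at this dose, probably because expression stays brief and patchy. A few expressing cells on the first day are all I need, so I will follow the protocol as written.

I divide the 30 embryos wanted by the expected usable fraction of 0.6 and get 50. I will inject about 70 to leave some room, and set up several pairs in case some do not lay. Uninjected siblings will show me the background fluorescence and the quality of the eggs.

Tomorrow I will count normally formed embryos with red cells and photograph them at the same exposure as the siblings. Scattered signal is normal after this kind of injection, so I will not take it as a fault in the stock.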